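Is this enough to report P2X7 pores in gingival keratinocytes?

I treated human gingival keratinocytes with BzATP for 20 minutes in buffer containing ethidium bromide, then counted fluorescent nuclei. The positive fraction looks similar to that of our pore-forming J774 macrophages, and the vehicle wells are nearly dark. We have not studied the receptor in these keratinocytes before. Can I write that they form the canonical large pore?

That sentence could credit your cells with a pore they lack. Ethidium is small enough to enter cells with more restricted permeability, so they can match a pore-forming control while excluding larger dyes. Run ethidium and the larger TO-PRO-3 in parallel wells of both cell types, with vehicle, BzATP, and BzATP plus a selective P2X7 antagonist. Image every few seconds for at least 20 minutes and compare onset times, since endpoints hide delays. Antagonist-sensitive entry of both dyes supports your claim. If only the macrophages admit TO-PRO-3, report ethidium permeability without detectable large-pore formation under those conditions.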